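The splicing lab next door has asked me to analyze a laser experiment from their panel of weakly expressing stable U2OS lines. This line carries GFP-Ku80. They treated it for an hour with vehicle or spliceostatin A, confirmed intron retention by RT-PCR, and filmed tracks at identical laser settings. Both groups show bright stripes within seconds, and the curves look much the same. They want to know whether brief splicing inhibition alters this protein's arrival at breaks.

Weak expression plus a splicing inhibitor makes me check which protein carries the tag. With a spliceosome component, normal work can occupy so much of the pool that a stripe appears only after drug treatment or overexpression. Ku80, however, is part of the Ku DNA end-binding dimer, which is largely mobile until breaks appear. Splicing does not hold it back, and its prompt arrival in vehicle fits that. I have no reason to add an expression series or a second inhibitor.

The ordinary two-group analysis will answer their question. For every frame I'll remove background and take the track-to-nucleus intensity ratio, normalized to its value before damage. From each curve I'll extract the peak and the time to half of the rise. I'll average within each independent experiment and give the treatment differences with confidence intervals.

If those intervals are narrow and include zero, I'll write that an hour of splicing inhibition has no appreciable effect on early Ku80 recruitment. Longer treatments and completion of repair are separate questions.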